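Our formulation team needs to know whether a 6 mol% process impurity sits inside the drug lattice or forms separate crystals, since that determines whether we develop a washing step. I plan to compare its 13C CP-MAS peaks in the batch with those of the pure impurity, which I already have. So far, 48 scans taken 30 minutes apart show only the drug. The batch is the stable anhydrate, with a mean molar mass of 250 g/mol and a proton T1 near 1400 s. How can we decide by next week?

The washing decision depends on seeing the impurity, so shorten the proton T1 first. Another week of your present acquisition would not even triple the signal-to-noise. Adding a relaxation agent through solution would erase the very distribution you want to determine.

Instead, combine 400 mg of batch with 3.5 mg anhydrous copper(II) chloride, which is 1.6 mol%. Run it in a ball mill, with no liquid, for half an hour at 30 Hz. This can lower a T1 like yours to the order of a second with the crystal form retained. Sensitivity at fixed time follows 1/√T1, so a gain of around thirty is possible.

Experience with this treatment is narrow. Compare diffraction against untreated batch for extra reflections, peak shifts and amorphous scattering, and start again more gently if any appear. Measure the new T1 and collect overnight with a delay 1.3 times as long.

Impurity shifts matching your reference favour separate crystals, while different shifts are consistent with incorporation. Milling could itself mix the components, so treat a physical blend identically as a control before deciding about washing.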